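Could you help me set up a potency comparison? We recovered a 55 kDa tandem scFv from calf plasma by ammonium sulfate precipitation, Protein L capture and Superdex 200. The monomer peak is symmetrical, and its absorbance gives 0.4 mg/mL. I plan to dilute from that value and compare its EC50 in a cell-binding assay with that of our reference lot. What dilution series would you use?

Establish purity first, because contaminating protein inflates both concentration and apparent EC50. Despite binding charts, Protein L eluates from bovine plasma can contain IgG, albumin–product complexes and roughly 50 kDa kappa chains that coelute with monomer.

Pass your material over Protein G, which retains IgG while your Fc-free product flows through. Repeat size exclusion on that flow-through. Since kappa chains can remain, select fractions using silver-stained, nonreducing 8% gels and an albumin blot, excluding the dimer shoulder. Then remeasure concentration and run threefold dilutions of both lots around the reference EC50.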